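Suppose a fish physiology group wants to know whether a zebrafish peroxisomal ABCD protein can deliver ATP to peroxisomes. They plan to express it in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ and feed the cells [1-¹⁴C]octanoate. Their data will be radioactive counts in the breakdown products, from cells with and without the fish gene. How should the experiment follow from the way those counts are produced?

Octanoate must be activated inside peroxisomes before it is oxidized, and that takes ATP and CoA. The deletions restrict the ATP supply, so a protein that restores it can raise the counts.

Those counts, however, reflect what the protein does in cells grown a particular way. Human ABCD2 and ABCD3 raise oxidation in this host after growth on ethanol, yet give no significant gain after the usual growth on oleate, possibly because oleoyl-CoA competes with ATP. Human ABCD1 works after either. It follows that oleate alone cannot rule out the fish protein, even with a successful ABCD1 control, so both media are needed.

1. Prepare strains carrying the fish gene, empty vector and human ABCD1.

2. Grow each overnight at 28°C in standard oleate medium and, in parallel, in ethanol medium. Make the latter with 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and required supplements, omitting oleate and Tween 80.

3. Wash the cells and resuspend them in 9 g/L NaCl at an OD600 of 1.

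4. Dilute them tenfold into saline containing 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate in sealed vials for one hour at 28°C.

5. Stop with perchloric acid and trap the CO₂ overnight in NaOH. Add the labelled CO₂ to the labelled acid-soluble products, since oxidized carbon ends up in both.

6. Within each medium, calculate the gain as the transporter total minus the empty-vector total. ABCD1 should show a gain in both.

7. If the fish protein gives no gain in either medium, verify its expression and peroxisomal targeting. If it gives one, keep that medium and measure peroxisomal ATP, because CoA supply could also affect the counts. Try a peroxisome-targeted ATeam sensor first, with nonbinding and cytosolic controls. Conclude in favour of ATP uptake if ATP exceeds the empty-vector level, and otherwise report increased oxidation alone.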